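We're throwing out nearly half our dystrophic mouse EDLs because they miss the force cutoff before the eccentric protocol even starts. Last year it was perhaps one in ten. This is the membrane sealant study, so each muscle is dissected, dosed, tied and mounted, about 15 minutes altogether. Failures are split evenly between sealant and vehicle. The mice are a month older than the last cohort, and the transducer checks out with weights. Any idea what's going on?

I'd look first at the dosing step. The even split argues against the sealant, but both groups share the procedure and vehicle. If dosing means injection, lengthwise needle passes alone can cost even a healthy EDL roughly 30% of its tetanic force. The size may differ in dystrophic mice, but a cutoff set on uninjected muscles could reject many. If it means soaking, suspect time in a small, unoxygenated drop, or the vehicle's pH or osmolality.

Next comes dissection or tying damage, especially with a new operator. Age is less likely, though a month can matter in young mice or with a specific force cutoff, since dystrophic muscles gain mass without proportional strength.

Take four to six mice and mount one EDL immediately, undosed, while its partner gets the usual routine. If only the routine muscles fail, it's the dosing or delay. Then give the good muscles vehicle on the rig, where a drop implicates dosing itself. If you inject, give some the needle alone, since a similar drop calls for fewer or shorter passes rather than less volume. If both sides start low, run a wild-type muscle with fresh buffer and confirm stimulation is supramaximal, which weights don't test. Normal force there points to the cohort or its sensitivity to dissection.

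For the study, I'd mount first, apply the cutoff, then dose through the oxygenated bath and remeasure. Don't lower the cutoff yet, and record exclusions by group, since you may be selecting the mildest disease.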